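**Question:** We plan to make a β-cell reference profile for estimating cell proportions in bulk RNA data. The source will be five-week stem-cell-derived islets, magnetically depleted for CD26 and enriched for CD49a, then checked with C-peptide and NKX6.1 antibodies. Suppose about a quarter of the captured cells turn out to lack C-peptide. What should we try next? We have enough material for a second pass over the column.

**Best answer:** A second pass applies the same definition of identity again. It helps with cells trapped by accident, but markers are often shared with populations nobody examined when choosing them, and those would be selected twice.

Flatworm hatchlings offer an example. Many cells near their future ovaries express the germ cell marker nanos but are probably somatic. Recounting nanos reproduces the overestimate, whereas a second marker, piwi-1, exposes it.

Your beads could be just as consistently wrong. Another lineage's genes would then enter the β reference, and your software could count that lineage as β in later samples.

The particular cells to look for are δ cells, which can follow β cells through CD26 depletion and CD49a capture and account for half or more of the insulin-negative remainder. NKX6.1 won't name them, and neither would SLC18A1. Not every lab finds this, and CD49a on δ cells is unproven, so test your own preparation.

Stain a thinly plated aliquot for C-peptide and somatostatin, plus DAPI. Classify about 500 cells as positive for either hormone alone, both or neither. Also run INS, GCG and SST qPCR on the CD26+, CD49a+ and flow-through fractions. If δ cells co-purify, SST should peak in the CD49a+ fraction. In that case, label the profile as β-enriched and state its δ percentage.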